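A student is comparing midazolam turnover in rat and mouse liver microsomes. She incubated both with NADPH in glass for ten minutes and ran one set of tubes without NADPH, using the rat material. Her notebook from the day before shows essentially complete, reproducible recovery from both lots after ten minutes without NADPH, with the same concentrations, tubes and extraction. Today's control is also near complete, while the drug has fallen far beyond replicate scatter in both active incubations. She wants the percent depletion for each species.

**1. How does a fall in measured drug arise in such tubes?**

Enzymes consume some drug, and some may go missing without being metabolized, for example by sticking to surfaces. Tubes without NADPH measure the background loss. For a hydrophobic drug, that loss can differ between preparations by tens of percentage points, so sharing a control can create false turnover when recoveries are unequal.

**2. Can the rat control serve for the mouse microsomes here?**

Yes, it can. She has already measured recovery without NADPH in both lots under these conditions, and it was equal and essentially complete. Today's control agrees with that record. There is no difference in background to be mistaken for metabolism, so she can use the data as they stand.

**3. What should she calculate and report?**

For each species, percent NADPH-dependent depletion is 100 × (parent in the shared control − parent with NADPH) / starting parent. Both differences clearly exceed the scatter, so she reports them as depletion over ten minutes, with their replicate variation.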